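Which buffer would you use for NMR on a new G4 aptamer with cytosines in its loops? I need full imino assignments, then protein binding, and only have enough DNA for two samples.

I'd use 20 mM potassium phosphate, 70 mM KCl, pH 7.0, with 10% D2O and a little DSS. Lower pH slows imino exchange, but can protonate loop cytosines and stabilise a structure that differs from the one your protein binds.

First confirm that the protein is soluble and binds in this buffer, including magnesium if the selection used it. Anneal the DNA dilute, then concentrate it into a Shigemi or 3 mm tube.

Use one sample at 0.5 to 1 mM for assignments, starting with 1D spectra from 5 to 37 °C. Before trusting the imino count, step that sample down to about pH 5 without reannealing. If loop cytosines pair on an outer tetrad, protonation exchange may hide its four iminos near neutral pH, possibly even in the cold. If iminos appear while the remaining fingerprint persists, assign there, and titrate back to transfer the assignments.

Split the second into 50 to 100 µM aliquots for binding, with both partners dialysed against the same buffer so that pH shifts cannot mimic binding.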